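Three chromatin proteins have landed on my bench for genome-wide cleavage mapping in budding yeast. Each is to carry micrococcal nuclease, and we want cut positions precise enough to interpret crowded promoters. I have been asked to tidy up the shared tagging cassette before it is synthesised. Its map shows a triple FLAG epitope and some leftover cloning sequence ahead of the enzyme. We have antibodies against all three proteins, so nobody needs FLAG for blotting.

That stretch looks disposable, but it makes up the roughly 33-residue tether that lets the enzyme get to DNA. Deleting it would not dependably improve precision. A protein with a long flexible end would probably cut much as before, while one whose end is perched on another domain might stop cutting entirely. With a shared cassette, I would be taking that gamble three times.

So the epitope and cloning residues stay. My design effort goes into checking, for each protein, what lies between its DNA-binding domain and either terminus. Where we need another cleavage pattern, I will order an opposite-end fusion, since switching ends can turn one-sided cutting into cutting on both flanks.

Each new strain gets a gel with and without calcium, beside free nuclear MNase, before anyone builds on it. For crowded promoters, I will rely on digestions of 10–60 seconds, subtraction of normalised free-enzyme signal, isolated-motif profiles and single-motif mutations.

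Few proteins have been compared this way, and 33 residues may not be optimal. Anyone wanting a trimmed cassette should test it against the full one.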